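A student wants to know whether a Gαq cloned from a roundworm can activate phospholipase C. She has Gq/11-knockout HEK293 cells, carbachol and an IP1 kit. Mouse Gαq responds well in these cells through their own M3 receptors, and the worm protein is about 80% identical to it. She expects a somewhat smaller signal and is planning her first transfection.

An IP1 response requires both a folded G protein and a receptor that couples to it, so a flat curve can hide two shortfalls at once.

**1. What should she transfect?**
She should supply the chaperone RIC-8A and extra M3 together from the start, because worm Gαq can be silent where mouse Gαq responds. For 2.8 million cells, she uses 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine.

**2. Why not try each addition in turn?**
Each can fail alone although the pair works, so she would discard both. Poor folding and weak coupling may each keep the signal undetectable, though this explanation is unproven.

**3. How can she check what her protein needs?**
Evidence is narrow and results vary between labs, so she compares neither addition, each alone and both, with matched controls lacking Gαq. After 48 hours, she titrates carbachol up to 100 µM. Stimulated minus unstimulated IP1 must rise with dose and exceed the control across three independent transfections.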